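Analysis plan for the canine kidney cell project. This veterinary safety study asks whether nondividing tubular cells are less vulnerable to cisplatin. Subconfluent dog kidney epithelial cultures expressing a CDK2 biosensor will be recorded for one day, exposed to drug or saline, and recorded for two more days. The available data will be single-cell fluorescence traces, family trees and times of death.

We will assign lineages from their complete traces as quiescent beforehand, newly quiescent after cisplatin, or continuously cycling, and estimate survival for each. Grouping only at exposure would credit the survival of newly arrested cells to cycling, potentially concealing protection. A second comparison will classify living cells at a fixed later time, since early deaths preclude switching. We will also test whether p21 deletion prevents quiescence and worsens survival more in cisplatin than saline. Evidence for this approach comes from one epithelial line, so we will measure switching here, retaining two groups if it is rare.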